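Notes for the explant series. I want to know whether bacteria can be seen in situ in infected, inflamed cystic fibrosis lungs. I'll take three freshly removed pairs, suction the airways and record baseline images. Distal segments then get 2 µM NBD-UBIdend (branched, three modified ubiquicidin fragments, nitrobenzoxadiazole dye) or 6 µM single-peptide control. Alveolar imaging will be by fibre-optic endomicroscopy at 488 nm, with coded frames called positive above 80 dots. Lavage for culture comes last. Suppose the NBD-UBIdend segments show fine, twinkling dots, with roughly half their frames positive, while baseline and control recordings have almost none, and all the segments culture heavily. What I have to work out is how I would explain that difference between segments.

The telling detail is that the control segments also culture heavily. They contain bacteria that I am failing to see, so the difference between segments reflects what I instilled. The concentrations matter too: 6 µM of single peptide supplies as many ubiquicidin fragments as 2 µM of the three-armed probe, so the control is not simply short of peptide.

Branching offers a good explanation. A single cationic fragment binds weakly to the anionic bacterial surface and readily comes off, especially amid competing mucus, DNA and surfactant. With three linked fragments, the others hold on when one releases. That keeps NBD in the hydrophobic membrane, where it fluoresces brightly. The modified, branched structure probably also survives better among the abundant neutrophil proteases of a cystic fibrosis lung, although these images cannot separate stability from avidity.

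Could the dots be inflammatory cells or debris? Autofluorescent material would have appeared at baseline, and indiscriminate dye uptake should also have given some signal with the control. Host cells are roughly ten times wider than bacteria and would appear as larger blobs. Fine, twinkling points are what I would expect from micron-sized objects drifting across individual fibre cores and through the imaging plane. Together with the cultures, that makes labelled bacteria much the likeliest source.

Having only half the frames positive is reasonable. Infection is patchy, each field is well under a millimetre across, and lavage samples a far larger volume. The fraction tells me how often the view exceeded 80 dots, so I won't treat it as a sensitivity or a bacterial count.

I'll summarise by segment and show each of the three patients separately. My reading is that NBD-UBIdend reveals bacteria in situ in these lungs, while the single peptide fails to label them brightly enough, most likely through weaker binding and faster breakdown.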